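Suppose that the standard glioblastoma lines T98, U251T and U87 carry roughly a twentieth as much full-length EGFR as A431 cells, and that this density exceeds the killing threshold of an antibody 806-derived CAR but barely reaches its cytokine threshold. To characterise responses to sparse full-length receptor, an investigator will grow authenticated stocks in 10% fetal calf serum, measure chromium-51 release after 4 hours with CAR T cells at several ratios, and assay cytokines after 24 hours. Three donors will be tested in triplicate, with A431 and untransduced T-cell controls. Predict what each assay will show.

Let's draw an axis of receptor density and mark two thresholds on it. Killing sits lower, because a few productive contacts can trigger release of ready-made granules. Cytokine production sits higher, because it needs stronger, sustained signalling and new transcription. We place A431 well above both, and our three glioblastoma lines above the first but only just at the second.

Now we ask whether something other than full-length EGFR could trigger the killing. Antibody 806 binds EGFRvIII well, and that variant is common in glioblastoma tumours. However, it is usually carried on extrachromosomal DNA that is lost in serum culture, and standard T98, U251 and U87 lines do not express it appreciably, which is why EGFRvIII versions have to be engineered. To explain substantial chromium release, a sizeable fraction of our targets would have to carry it. With authenticated stocks grown in serum, that is very unlikely.

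We might also wonder about epitope exposure, since 806 recognises only a small, conformationally accessible fraction of full-length EGFR. A twentieth of the receptor need not mean a twentieth of the binding sites. But our thresholds are already stated for this particular CAR, so that affects how we describe the density without changing the prediction.

At four hours, then, we expect clear chromium release from T98, U251T and U87, rising with the effector-to-target ratio and possibly approaching that from A431 at high ratios. At 24 hours, we expect strong cytokine production against A431 but low or near-background amounts against the glioblastoma lines, with some interferon-γ more likely to be detectable than IL-2. Untransduced cells should stay near background in both assays, and donors should vary more in magnitude than in pattern. We would read this as sparse full-length EGFR supporting killing while eliciting little cytokine.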